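It is easy to blame the sequencing when a malaria line's DNA barcode dwindles erratically in mosquitoes after holding steady in blood. But if the line was made male-sterile by deleting map2, that deletion is possibly harming later development as well. A mutation chosen for one effect can have others, because the same component may serve several processes.

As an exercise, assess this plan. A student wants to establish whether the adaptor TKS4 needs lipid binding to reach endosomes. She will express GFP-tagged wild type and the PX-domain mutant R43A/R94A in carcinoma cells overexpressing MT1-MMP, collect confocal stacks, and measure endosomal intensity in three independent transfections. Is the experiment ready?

The solution starts from her reliance on a variant whose other abilities go untested. Whatever else it has lost will be mistaken for evidence about her chosen function. Lipid binding is the intended loss, as male fertility was, and protein association is the possible extra one. She risks turning a minor lipid contribution into a requirement.

In the related TKS5, R42A eliminates detectable lipid binding but largely spares MT1-MMP association and recruitment, whereas R93A does the reverse. Mutating TKS4's corresponding residues gives the same localisation pattern, although its binding assignments still need checking.

She should therefore add R43A and R94A separately, expecting slightly reduced recruitment with the first and lost recruitment with the second. She should test each for lipid binding and MT1-MMP co-immunoprecipitation, and draw conclusions about lipids only from a mutant that retains the association.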